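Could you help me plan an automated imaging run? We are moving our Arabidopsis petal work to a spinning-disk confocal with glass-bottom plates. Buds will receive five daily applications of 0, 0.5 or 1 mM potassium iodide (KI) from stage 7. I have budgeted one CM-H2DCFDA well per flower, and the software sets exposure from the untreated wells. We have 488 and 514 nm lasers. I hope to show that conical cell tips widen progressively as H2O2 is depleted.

Budget two wells per flower, because you also need to follow superoxide. Repeated KI lowers the H2O2 signal in mature petals while raising the superoxide signal, apparently because H2O2 limits superoxide buildup. Even a smooth dose response could therefore track either species.

1. Add plants treated on the same schedule with 5 mM n-propyl gallate. This superoxide scavenger should reduce dihydroethidium (DHE) fluorescence. Include it and mock on every plate.
2. Harvest at stage 14, when both signals normally peak, and distribute each flower's petals between its paired wells.
3. Make both dyes in 50 mM phosphate buffer at pH 7.4. Load one well with 40 µM DHE and its partner with 10 µM CM-H2DCFDA, each for 30 minutes. Rinse the CM-H2DCFDA petals three times in buffer.
4. Use 514 nm for DHE with a filter close to 520–600 nm. Use 488 nm for CM-H2DCFDA with a filter close to 500–570 nm.
5. Override the automatic exposure. Set DHE on the 1 mM KI wells, or the brightest petals may saturate and hide the size of the increase. Mock wells suit CM-H2DCFDA. Preview all groups, then fix exposure, gain and laser power.
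6. Center each field on the middle of the adaxial blade, rejecting fields of flat basal cells.
7. Within each plate and dye, calculate (treated − background)/(mock − background).

At 1 mM, expect DHE above one and CM-H2DCFDA below one. Not every lab finds the same response, and the increase is documented only by images, so verify it at each dose with a pilot plate. Treat both dyes as relative indicators.

Plot tip width alongside both ratios. If they diverge, describe the widening as accompanying a shift in the balance of reactive oxygen species, since this design cannot assign it to H2O2 alone.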